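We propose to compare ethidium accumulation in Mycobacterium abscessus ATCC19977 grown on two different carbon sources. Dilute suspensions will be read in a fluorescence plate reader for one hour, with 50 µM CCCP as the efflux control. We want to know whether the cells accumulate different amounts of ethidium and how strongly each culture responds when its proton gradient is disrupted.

CCCP will be used in the ordinary way. It can mislead when its effect on ethidium is taken to validate a negative result for another compound, such as linezolid in a dense, hours-long assay. Here ethidium is itself the compound of interest, and the assay is dilute and short. Under these conditions CCCP raises accumulation and agrees with transporter knockdown.

Each biological replicate will be adjusted to the same optical density in the same assay medium, then divided between CCCP and vehicle wells. We will subtract the fluorescence of matching cell-free wells and average the technical replicates. Full time courses will be plotted, with the 60-minute reading as the primary outcome.

Vehicle wells will provide the comparison of baseline accumulation between carbon sources. For each culture, the response to CCCP will be its treated signal divided by its vehicle signal. Log ratios will be compared across biological replicates and reported with confidence intervals.

No additional genetic validation is needed for this question. We will interpret a rise with CCCP as consistent with proton-driven ethidium efflux.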